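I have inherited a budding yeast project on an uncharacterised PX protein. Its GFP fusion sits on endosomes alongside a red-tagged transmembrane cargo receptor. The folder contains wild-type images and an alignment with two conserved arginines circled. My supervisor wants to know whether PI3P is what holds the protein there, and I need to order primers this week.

The natural first move is to change both arginines together and look for a diffuse signal. But what would I learn? In mammalian TKS5, that construct removes two functions. R42A abolishes detectable lipid binding yet largely leaves MT1-MMP association and endosomal recruitment. R93A largely leaves lipid binding and abolishes the other two. One of my arginines could likewise support a protein contact, and a normal western blot would never reveal it.

First, I will order each substitution separately, keeping the double for comparison. The alignment cannot tell me which residue does what.

Second, and most important, I will test every variant for both lipid binding and co-immunoprecipitation with endosomal candidates, using the whole protein and the PX domain alone. The red receptor belongs among those candidates, since a marker can be a recruiter. I want mutants that lose one activity and keep the other, which also argues against gross misfolding. Strips can miss weak bilayer binding, so I will check negatives on liposomes.

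Third, I will segment endosomes and measure their GFP intensity in cells with comparable GFP and receptor levels. Counting cells with dots could hide a partial loss, and excess receptor could drive recruitment.

Fourth, I will remove PI3P quickly while watching wild type. The mammalian recipe is 6 µM SAR405 for 15 minutes, but I cannot assume it transfers. I can use a temperature-sensitive vps34 strain, with a PI3P reporter to confirm depletion and a reporter for another lipid that should stay put.

Fifth, if a partner emerges, I will replace its only gene copy with a version lacking the cytosolic tail and check that it still reaches endosomes. Any intact copy could mask the requirement.

If mutants and perturbations agree that both inputs matter, I will say so. If the functions prove inseparable, the mutants show only that targeting needs an intact domain.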